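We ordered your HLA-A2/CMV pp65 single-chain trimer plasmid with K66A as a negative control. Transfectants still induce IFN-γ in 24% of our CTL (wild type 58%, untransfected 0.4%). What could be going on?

Most likely, K66A only partly disrupts recognition by your CTL. Its effect depends on the TCR, so some clonotypes in a polyclonal line may tolerate it, and abundant trimer can compensate for weaker binding.

Titrate both plasmids over a 100-fold range, keeping total DNA constant, and compare responses at matched surface HLA-A2, since K66A can lower expression even with a tethered peptide. A shifted curve suggests weakened recognition, while a lower plateau suggests a tolerant subset. Sequence your K66A prep too, and retransform from a single colony if wild-type contamination is possible.

For your next experiment, I'd use the same trimer carrying an irrelevant A2 peptide, such as HTLV-1 Tax. If that also stimulates, test empty vector to separate A2 reactivity from transfection effects. If you need a heavy-chain control, try V152E (mature-chain numbering), which can abolish recognition while preserving expression. It may not silence your pp65 CTL, so screen it alongside K66A combined with R65A or Q155A, checking for background IFN-γ at matched surface expression.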